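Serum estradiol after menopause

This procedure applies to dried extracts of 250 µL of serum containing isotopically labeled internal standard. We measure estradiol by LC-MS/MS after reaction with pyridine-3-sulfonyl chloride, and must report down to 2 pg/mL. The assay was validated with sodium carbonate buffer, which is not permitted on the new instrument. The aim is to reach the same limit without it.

1. **Add quinuclidine free base in acetonitrile with the reagent.** It should perform like carbonate. Do not substitute DMAP, which suits the aryl fluoride MPDNP-F but forfeits over half the product here, and about a third with dansyl chloride. The internal standard cannot recover that sensitivity.
2. Provide enough base for the liberated HCl. Hydrochloride reagents consume one more equivalent.
3. Try 60 °C for 15 minutes, then vary time and base concentration in replicate spiked extracts to find a plateau, because these starting conditions come from dansylation.
4. Prepare carbonate controls containing equal estradiol, and desalt both sets alike. A plateau does not demonstrate good yield, and the evidence for quinuclidine is limited.
5. Check that 100 × (quinuclidine product area)/(carbonate product area) is near 100%. Use raw areas, since internal standard ratios cancel losses. Measure unreacted estradiol if completeness matters.
6. Inject a reaction blank during post-column infusion of the derivative, because suppression can mimic poor conversion.
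7. Route early-eluting base to waste to protect the source, and verify the 2 pg/mL limit in serum matrix.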